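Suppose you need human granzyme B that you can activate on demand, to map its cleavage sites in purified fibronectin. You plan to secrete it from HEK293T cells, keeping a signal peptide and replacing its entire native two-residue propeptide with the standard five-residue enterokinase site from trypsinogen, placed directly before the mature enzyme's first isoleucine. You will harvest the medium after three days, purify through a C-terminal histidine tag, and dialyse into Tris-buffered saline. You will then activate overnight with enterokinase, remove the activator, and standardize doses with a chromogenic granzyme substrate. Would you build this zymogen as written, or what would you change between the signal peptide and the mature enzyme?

What we need to protect is the mature N-terminus. Granzyme B becomes active when the free amino group of its first isoleucine tucks into the protein and forms a salt bridge, so an extension keeps it off and an exact cut turns it on. Enterokinase cuts after the lysine of DDDDK, leaving nothing behind, and in trypsinogen that lysine is also followed by isoleucine. We are giving it nearly its natural junction.

Could four aspartates right after the signal peptide upset processing? Signal peptidase mainly cares about small residues at the minus one and minus three positions, which we keep, and it tolerates acidic residues downstream. The native Gly-Glu propeptide is itself acidic. A spacer might improve access for enterokinase, but the zymogen's N-terminus should already be flexible, and we are digesting overnight.

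Premature activation over three days also looks unlikely. We aren't creating a furin site, and the aspartates discourage ordinary trypsin-like proteases from cutting at that lysine. Granzyme B does cut after aspartate, but it prefers sequences like IEPD, so this run is a poor substrate. Losing the native propeptide shouldn't compromise folding either, since two residues serve as a latch rather than a folding domain. Dialysis removes the imidazole, physiological salt permits enterokinase digestion, and dosing by activity allows for incomplete activation.

The risk that reaches our map is a trace of enterokinase or a host protease nicking fibronectin, which the chromogenic granzyme substrate would not reveal. Cuts after aspartate would be persuasive, but contaminants could still add fragments or expose new sites.

Let's build it as written, with DDDDK directly between the signal peptide and the isoleucine. I'm fairly confident it will be secreted latent and activate properly. In the mapping experiment, we should include one fibronectin digest with the same preparation pretreated with a selective granzyme B inhibitor, and discount any cuts that persist.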